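Living tissue brings its recent past into any assay, however uniform. Take rat visceral fat in culture. The hormone angiotensin II turns down a fat-processing gene in tissue collected at midday, but seems inactive in tissue collected at lights-on, probably because a signalling protein is then scarce. Collection time shapes an answer obtained many hours later.

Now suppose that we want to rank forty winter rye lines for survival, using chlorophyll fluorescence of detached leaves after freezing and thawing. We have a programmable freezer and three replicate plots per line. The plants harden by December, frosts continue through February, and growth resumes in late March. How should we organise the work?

Our test is fixed, but what the material experiences beforehand is still open, and that experience will outlast collection. The plot is our rat, and the month is our hour. Freshly hardened wheat and triticale leaves predict survival poorly, possibly because their photosynthetic membranes need natural freezes before they reflect the whole plant. For rye this is only a suspicion, but early sampling could cost us hardy lines.

So collect ten undamaged leaves per line in February, after weeks of frost. Across lines, check that reaction-centre density, trapping and electron transport per leaf cross-section all correlate negatively with energy dissipation. In wheat, positive or mixed signs suggest sampling again later. Since we are borrowing these rules, test a subset in December too, and compare both rankings with whole-plant regrowth after freezing.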